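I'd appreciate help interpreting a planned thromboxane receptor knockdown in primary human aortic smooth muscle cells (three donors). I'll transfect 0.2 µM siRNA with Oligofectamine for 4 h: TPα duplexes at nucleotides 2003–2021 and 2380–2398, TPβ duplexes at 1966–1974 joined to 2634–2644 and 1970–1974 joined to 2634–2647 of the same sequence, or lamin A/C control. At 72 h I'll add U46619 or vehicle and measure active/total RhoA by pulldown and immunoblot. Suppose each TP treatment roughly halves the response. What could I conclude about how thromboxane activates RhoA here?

You could conclude that both TPα and TPβ contribute to U46619-induced RhoA activation in these cells, provided each knockdown lowers its own isoform and spares the other.

The isoforms come from one gene, so I checked whether the duplexes distinguish them. The TPα sites lie within the segment spliced out of TPβ, while the TPβ duplexes span the 1974/2634 junction, which TPα lacks. Their partial matches to TPα, at most about 14 contiguous bases, should silence much less efficiently, so the design is selective.

Halving the response with either treatment fits substantial contributions from both. It doesn't establish equal shares, since knockdown is incomplete, or distinguish independent signaling from cooperation in heterodimers.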